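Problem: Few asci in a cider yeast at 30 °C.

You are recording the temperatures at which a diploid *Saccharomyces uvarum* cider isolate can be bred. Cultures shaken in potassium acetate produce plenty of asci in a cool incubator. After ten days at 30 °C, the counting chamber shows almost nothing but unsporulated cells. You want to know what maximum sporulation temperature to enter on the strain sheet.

Writing "cannot sporulate at 30 °C" would blame the strain for a limit that may belong to the culture method. This temperature is hot for *S. uvarum*, and a strain that barely sporulates there in liquid can convert most of its cells to asci on agar. Keep the temperature and repeat on plates.

Grow three separate colonies overnight at 25 °C, each in 5 mL YPD. Pellet gently for two minutes and resuspend in 450 µL sterile water. Spread 150 µL per plate of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Incubate for ten days at 30 °C, and put the cool controls on plates too.

Scrape a quarter of each lawn into 1 mL water. Within three days, count at least 200 cells twice, divide asci by asci plus unsporulated cells, and tally tetrads separately.

Few strains have been compared directly, so run flasks alongside and record the method with the limit. Do not expect agar to make this species sporulate at 37 °C.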